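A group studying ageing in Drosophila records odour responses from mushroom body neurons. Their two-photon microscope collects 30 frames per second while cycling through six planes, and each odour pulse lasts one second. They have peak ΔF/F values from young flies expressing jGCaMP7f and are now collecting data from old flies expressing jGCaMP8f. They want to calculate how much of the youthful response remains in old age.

Six planes means each neuron is sampled at only 5 Hz, and the old flies carry the faster-decaying sensor.

Consider a transient that rises instantly and decays with time constant τ. With sampling interval T, the next sample arrives between 0 and T after the peak. Averaging exp(−t/τ) over that delay gives the captured fraction, (τ/T)(1 − exp(−T/τ)). Here T is 200 ms, and a shorter τ loses more. Faster decay probably also reduces build-up during spike trains.

The observed old-to-young ratio is therefore the ageing effect multiplied by a sensor factor k. Single-spike sensitivity cannot supply k. Although jGCaMP8f is stronger for one spike, it gives only about 0.4 times the jGCaMP7f peak for gratings in mouse cortex at 30 Hz. That value cannot be assumed in flies.

Record young jGCaMP8f flies with the same driver, odours, volume rate and analysis. Then k = young jGCaMP8f score / young jGCaMP7f score, and the fraction remaining is old score / (k × young jGCaMP7f score). This reduces to comparing old and young jGCaMP8f flies directly.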